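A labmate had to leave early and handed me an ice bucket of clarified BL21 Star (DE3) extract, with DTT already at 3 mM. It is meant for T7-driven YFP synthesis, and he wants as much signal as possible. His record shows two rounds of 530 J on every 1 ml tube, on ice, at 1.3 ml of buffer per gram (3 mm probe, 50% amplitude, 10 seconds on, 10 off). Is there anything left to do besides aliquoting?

Both rounds went into the same milliliter, so the dose adds up to 1,060 J/ml. One round would have landed near the ideal 540 J/ml, and I could have followed our habit of freezing this strain immediately. With the second round, the extract has probably lost activity, and that habit would cost him signal. Run-off becomes useful at this dose, even with T7 polymerase doing the transcription.

I will put most of the extract at 37°C for one hour, pellet it for 10 minutes at 12,000 × g and 4°C, and flash-freeze portions of the supernatant. A small share goes into liquid nitrogen now, unwarmed.

Since this remedy has had little independent testing, I cannot tell him how large a gain to expect. We can find out by running three YFP reactions from each share at 30°C for 20 hours and comparing soluble yields. I will also leave a note suggesting a single round and no incubation next time, because avoiding the loss usually beats repairing it.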